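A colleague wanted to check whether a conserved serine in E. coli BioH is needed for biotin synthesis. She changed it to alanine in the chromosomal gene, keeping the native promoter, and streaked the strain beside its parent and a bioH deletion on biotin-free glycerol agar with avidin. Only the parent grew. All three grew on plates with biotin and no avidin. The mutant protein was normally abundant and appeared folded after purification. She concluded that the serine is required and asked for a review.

Cells need only a few hundred biotin molecules each, so a badly damaged enzyme can support growth if it is overproduced. That is why mutants on an inducible plasmid should be scored without inducer, provided the wild type complements there. Her allele, however, sits in the chromosome under its own promoter. Nothing is overproduced, and the defect is already visible. The biotin plates establish viability, and her protein checks argue against instability. The plates can be read as they stand, and she should report that the serine is required.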